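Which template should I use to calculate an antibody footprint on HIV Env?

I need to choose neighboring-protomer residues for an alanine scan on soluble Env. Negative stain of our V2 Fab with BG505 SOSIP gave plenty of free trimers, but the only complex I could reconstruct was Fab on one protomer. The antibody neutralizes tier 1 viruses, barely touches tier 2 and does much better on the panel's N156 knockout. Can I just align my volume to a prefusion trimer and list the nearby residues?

Your N156 result suggests that the closed trimer is the wrong template. Losing that glycan loosens the apex, which helps antibodies that recognize occluded-open Env. Its protomers remain associated but rotate away from each other, so your list could contain residues that never approach the Fab. Nor does your protomer complex show that bound trimers cannot exist.

Align the volume to both conformations. If it clashes only with the closed one, get a trimer-bound map before choosing residues. Put N156Q into a stabilized soluble construct and leave N160 alone, which can make whole complexes readily visible.

Be careful with BG505, where N156D largely removes PGT145 binding and increases non-native particles. N156Q may differ, so assay binding first and consider 2G12 capture if it is weak. Follow with size exclusion, and check for intact trimers by EM before mixing in Fab.

The new map should reproduce your epitope and approach angle, although it will only suggest regions to scan. Few antibodies support this approach, so include the parent as a control and be ready to switch strains.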